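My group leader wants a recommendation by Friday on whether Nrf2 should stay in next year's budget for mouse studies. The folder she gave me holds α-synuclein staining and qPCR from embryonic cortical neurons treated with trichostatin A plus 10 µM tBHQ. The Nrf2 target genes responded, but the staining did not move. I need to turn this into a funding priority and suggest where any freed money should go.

I can't cut Nrf2 on this evidence. tBHQ can induce its targets without lowering neuronal α-synuclein, perhaps because it also causes oxidative stress. I'll request an 8-hour titration of tBHQ against CDDO-TFEA, pair doses by Srxn1 induction in astrocytes, and compare Jun in pure neurons, checking survival at 24–48 hours. We need an active dose that neither raises Jun nor kills, probably 250 nM CDDO-TFEA, which does reduce α-synuclein after trichostatin A. The budget decision should await that repeat, and any benefit would still need validating in mice.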